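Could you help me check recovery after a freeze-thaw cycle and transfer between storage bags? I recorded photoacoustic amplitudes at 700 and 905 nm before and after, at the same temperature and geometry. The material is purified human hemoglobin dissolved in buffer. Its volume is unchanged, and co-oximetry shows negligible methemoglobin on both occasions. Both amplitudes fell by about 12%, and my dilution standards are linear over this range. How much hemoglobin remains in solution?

About 88% remains, provided the drop survives normalization for fluence and gain. Freezing can mislead in concentrated red cell suspensions, where rupture lowers near-infrared amplitude even though total hemoglobin is conserved. Your material had no cells to rupture, so the ordinary concentration reading applies.

Solve Pi = εHb(λi)·a + εHbO2(λi)·b using the two normalized amplitudes and tabulated extinction coefficients. Convert a + b to concentration with your standards, then divide the final concentration by the initial one. Report that ratio as recovery, with uncertainty from replicate readings.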